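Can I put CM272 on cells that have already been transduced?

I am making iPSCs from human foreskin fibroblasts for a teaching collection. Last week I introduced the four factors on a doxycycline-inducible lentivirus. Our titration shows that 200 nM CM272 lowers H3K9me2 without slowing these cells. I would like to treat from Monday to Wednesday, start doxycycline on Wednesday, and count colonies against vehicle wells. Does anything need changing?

Your colony count will reflect two things: whether cells keep making the reprogramming factors, and how readily those factors engage chromatin. CM272 improves the second, so it pays off as long as the first is intact.

That condition can fail with Sendai, which has to keep copying its RNA. Adding CM272 after that vector can eliminate colonies altogether, probably because the drug activates interferon response genes, although the mechanism is unproven. Your inducible lentivirus is already integrated as DNA and needs no RNA replication. CM272 leaves its transgene expression unchanged, so go ahead as planned.

Give 200 nM for the full 48 hours and start doxycycline as soon as you remove the drug. Don't let induction slip to Friday, since H3K9me2 rebounds within two days of withdrawal. At about day 30, stain for alkaline phosphatase and divide positive colonies by cells seeded. Compare that with vehicle wells from the same donor and transduction. Roughly three times as many colonies is a reasonable hope, but they won't appear sooner.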